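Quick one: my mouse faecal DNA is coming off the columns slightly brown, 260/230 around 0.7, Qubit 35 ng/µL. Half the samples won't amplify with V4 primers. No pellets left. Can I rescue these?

Yes, very probably. The colour and low 260/230 suggest faecal inhibitors, perhaps with guanidine carryover, and you have enough DNA to dilute them out.

1. Run a few failures at 1:10 and 1:50, using 2 µL per 25 µL reaction with 0.4 µg/µL non-acetylated BSA. This is often all it takes.
2. On the same plate, run a working template alone and spiked with neat failing extract. If the spike kills it, inhibition is confirmed. If it doesn't, and dilutions also fail, check for degradation on a gel and for low bacterial content by 16S qPCR, especially in antibiotic-treated mice.
3. If inhibition persists, pass an aliquot through an inhibitor removal column such as Zymo OneStep or Qiagen PowerClean Pro. A 1× SPRI cleanup with two 80% ethanol washes removes salts well, but pigment can follow the beads.
4. For any holdouts, try an inhibitor-tolerant polymerase.

Since you can't re-extract, keep half of each extract untouched in the freezer and trial cleanups on your least precious sample. Apply whichever fix works to every sample and your extraction blanks, so that processing differences don't masquerade as biology, and stay around 25 to 30 cycles to limit chimeras.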